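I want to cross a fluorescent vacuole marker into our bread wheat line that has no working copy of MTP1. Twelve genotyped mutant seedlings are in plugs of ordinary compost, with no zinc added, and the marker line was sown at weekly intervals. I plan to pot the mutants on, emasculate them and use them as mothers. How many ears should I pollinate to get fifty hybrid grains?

Move the mutants onto very low zinc now, before planning ear numbers. Wash all compost off their roots, transplant into equal volumes of sand and perlite, and give a complete feed containing 0.005 µM ZnSO₄ three times weekly until maturity. Without MTP1, even plain compost can load flowers with enough zinc to sterilise carpels as well as anthers, so good donor pollen would probably give you nothing. Halving soil zinc is unlikely to suffice. Evidence for this rescue is limited, so leave some ears to self as a fertility check.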